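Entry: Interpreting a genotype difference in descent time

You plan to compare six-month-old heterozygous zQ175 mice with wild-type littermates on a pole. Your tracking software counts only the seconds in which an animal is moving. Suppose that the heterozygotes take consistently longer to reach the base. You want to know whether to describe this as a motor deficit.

Read it in the usual way. Timing misleads when impaired mice finish as fast as controls or faster, as BACHD and young N171-82Q mice can. Results vary between labs, so check the direction in your own data. Here the mutants would be slower, and your timer already leaves out pauses. Neither sliding down nor hurrying to safety would account for a longer time in motion. Slower descent is also the expected result for this model at this age. Report the longer times as evidence of impaired motor performance.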